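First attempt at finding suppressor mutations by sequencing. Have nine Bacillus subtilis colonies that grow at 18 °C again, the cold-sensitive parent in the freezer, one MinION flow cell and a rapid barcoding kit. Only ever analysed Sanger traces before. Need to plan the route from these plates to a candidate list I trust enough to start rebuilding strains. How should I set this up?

Sequence all nine alongside the parent, then look for genes hit in several suppressors. First streak each to single colonies, retest at 18 °C and freeze stocks. Colonies from one culture may be siblings, so note their origins.

Grow everything at the permissive temperature, harvest in late exponential phase and extract with a lysozyme step. Quantify by Qubit and use about 200 ng per barcode, checking your kit's protocol. Give the parent two barcodes. Aim for at least 50x, roughly 210 Mb per strain, and use super accuracy basecalling.

Galaxy lets you analyse the reads in a browser. Map to your background's reference with minimap2, call variants with Clair3 in haploid mode using the model matching your basecaller, subtract the parent's calls and annotate with SnpEff. Also run Sniffles2 and plot coverage, since suppressors can be deletions or amplifications.

Expect only a few changes per strain. Inspect each beside the parent in IGV, be wary of homopolymer indels, and check the original mutation to exclude revertants. If a strain shows nothing, assemble it with Flye or send it for Illumina sequencing.

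Rank genes with different mutations in several strains highest, confirm by Sanger, then rebuild those alleles in the parent. Select transformants at the permissive temperature to avoid picking fresh suppressors.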